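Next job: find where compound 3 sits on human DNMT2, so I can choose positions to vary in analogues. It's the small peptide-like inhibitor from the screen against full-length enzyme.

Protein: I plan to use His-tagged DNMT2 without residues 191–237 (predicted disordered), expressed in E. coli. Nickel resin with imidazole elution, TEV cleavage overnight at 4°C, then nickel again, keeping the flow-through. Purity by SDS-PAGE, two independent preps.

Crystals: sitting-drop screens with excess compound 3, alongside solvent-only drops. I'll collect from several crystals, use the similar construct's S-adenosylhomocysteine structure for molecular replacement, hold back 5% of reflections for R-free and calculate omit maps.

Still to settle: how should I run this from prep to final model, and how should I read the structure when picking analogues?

Omit density present with compound 3 and absent from solvent-only crystals should locate the site. Could the deletion mislead me? Residues 191–237 would have to form the pocket or support the fold, which is unlikely for a predicted disordered segment outside the conserved catalytic motifs. The similar construct also folds and binds S-adenosylhomocysteine.

I'll dialyse out imidazole during cleavage, finish purification, concentrate and screen. After molecular replacement, I'll refine the protein first, build the ligand last, and check geometry, R-free and omit maps across crystals.

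The truncated structure is a sound guide, so I'll preserve buried groups and hydrogen bonds, vary solvent-facing positions and extend towards unfilled pockets.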